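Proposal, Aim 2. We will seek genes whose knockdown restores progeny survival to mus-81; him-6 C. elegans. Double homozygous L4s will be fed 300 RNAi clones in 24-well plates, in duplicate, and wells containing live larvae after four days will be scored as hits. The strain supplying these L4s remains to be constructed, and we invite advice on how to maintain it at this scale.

Review. A yes-or-no screen assumes that the untreated genotype never survives. That baseline will be measured in descendants of one maintenance stock, and a phenotype can reflect the stock even after its balancing chromosome has been lost. Duplicate wells would share any such effect.

With him-6 kept over nT1, the double homozygotes give no viable progeny, so the screen would appear ideal. However, the same genotype from an hT2 stock gives about 15–20%. The cause is unknown and direct comparison is limited to one laboratory, but the zero probably overstates lethality. Hits against it might relieve something peculiar to that stock and be misreported as bypassing the repair defect.

I recommend mus-81/hT2; him-6, with GFP-marked hT2, outcrossed at least four times and frozen early. Use only non-green L4s from green mothers. Expect larvae in control wells, and replace the present hit criterion with a reproducible rise in the fraction of eggs hatching over empty-vector controls. The proposal should not assume complete synthetic lethality unless it holds through a different balancer.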